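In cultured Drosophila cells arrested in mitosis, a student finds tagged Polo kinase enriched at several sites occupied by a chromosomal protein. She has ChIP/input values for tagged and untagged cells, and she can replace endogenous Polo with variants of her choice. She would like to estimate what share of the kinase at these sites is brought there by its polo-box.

Write the wild-type signal as W = B + D + A, where B is untagged background, D comes from docking and A comes from other routes. An equally abundant mutant that preserves a fraction e of docking gives M = B + eD + A. The retained fraction is then

R = (M − B)/(W − B) = (eD + A)/(D + A).

It follows that 1 − R equals docking's true share multiplied by (1 − e). The loss measures that share only when e is near zero in cells.

Mutating the two phosphate pincer residues does not guarantee this. For yeast Cdc5 at cohesin, A is almost zero, yet H641A/K643M leaves R around 0.5–0.7. Bringing R near zero takes a cleft-altering allele, W517F/V518A/L530A or W517F/H641A/K643M.

She should align Polo with Cdc5, build both pincer and cleft variants, check their abundance and calculate R at each site. The yeast figures describe just one pairing, so only this comparison will tell her whether the pincer suffices in flies. If the cleft variant falls further, she should base her estimate on it. Because misfolding could also lower R, she should confirm with partner phosphosite mutants that still bind chromosomes.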